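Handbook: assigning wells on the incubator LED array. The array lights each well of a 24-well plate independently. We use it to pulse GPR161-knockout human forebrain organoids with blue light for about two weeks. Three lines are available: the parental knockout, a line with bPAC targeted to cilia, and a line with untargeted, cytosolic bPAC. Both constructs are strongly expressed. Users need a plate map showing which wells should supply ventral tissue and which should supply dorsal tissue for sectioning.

Prolonged cAMP elevation suppresses ventral fate in these organoids, whether it comes from ciliary bPAC, cytosolic bPAC or forskolin.

1. Mark every lit bPAC well as dorsalising, because sustained cytosolic production also counteracts GPR161 loss.
2. Take ventral tissue from parental wells, which have no added cyclase.
3. Use lit parental wells as the light control, since lit cytosolic wells receive an active treatment.
4. Stain spare organoids for NKX2.1 and NKX2.2, because the evidence is limited. Relabel cytosolic wells as inactive only after demonstrating that at your dose and duration.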